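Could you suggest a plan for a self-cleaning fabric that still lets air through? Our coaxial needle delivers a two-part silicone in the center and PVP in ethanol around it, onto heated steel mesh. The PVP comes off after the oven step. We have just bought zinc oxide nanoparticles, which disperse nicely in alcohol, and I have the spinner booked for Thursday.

The tempting move is to add the oxide to your PVP feed. Avoid that, because normal-looking fibers can merge into an almost impermeable sheet once their shell dissolves, although very little oxide remains. Set the network first. On Thursday, spin with plain PVP, then give the fabric 24 hours at 100 °C and three ethanol rinses. Next, submerge it in isopropanol containing 0.1–0.35 mg/mL ZnO and attach the particles with two hours of 365 nm light at 5 mW/cm². Rinse, dry and confirm airflow before testing self-cleaning.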